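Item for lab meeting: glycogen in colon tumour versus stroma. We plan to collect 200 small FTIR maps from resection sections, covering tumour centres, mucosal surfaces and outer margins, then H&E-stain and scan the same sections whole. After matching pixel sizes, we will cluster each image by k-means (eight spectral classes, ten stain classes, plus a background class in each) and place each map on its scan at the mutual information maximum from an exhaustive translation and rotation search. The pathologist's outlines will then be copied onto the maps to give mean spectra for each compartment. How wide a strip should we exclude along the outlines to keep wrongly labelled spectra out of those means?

A strip protects us if labelling errors stay close to the outlines. Infrared blur at the glycogen bands is around 10 µm, and we might allow another few tens of micrometres for staining distortion and the pathologist's pen. Using the same section removes serial-section differences. Something like 30–50 µm would therefore do, provided each map lands in the right place.

So we need to consider how many wrong places it could land. Taking a 20 mm section and guessing at 0.5 mm maps, we have 1,600 non-overlapping positions, and millions of candidates once we include fine shifts and rotations. Each is scored on a nine-by-eleven table of classes. A map may contain thousands of pixels, but neighbours are correlated: with structures 50–100 µm across, we have only 25–100 independent patches to fill 99 cells. Chance associations will be strong, and we are picking the largest from a huge search through repetitive glands.

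The true position need not score especially well, since spectral and stain clusters divide tissue differently. In a uniform tumour centre, the spectral classes may mostly reflect thickness or noise, leaving little shared information. At surfaces and margins, the background class rewards matching tissue against empty slide, but many stretches of edge will fit. An exhaustive search finds the highest score without telling us whether it is the right site.

Some maps could therefore be misplaced by millimetres. Their labels would be unreliable throughout, mixing the tumour and stroma means, and failure rates could differ by region.

No strip width controls that risk, so we should change the registration first. We should record stage coordinates against slide fiducials and confine each search to that neighbourhood, then check overlays against independent landmarks such as gland lumens. The residual error there, combined with optical blur and outline uncertainty, will set the strip, probably at a few tens of micrometres per side.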